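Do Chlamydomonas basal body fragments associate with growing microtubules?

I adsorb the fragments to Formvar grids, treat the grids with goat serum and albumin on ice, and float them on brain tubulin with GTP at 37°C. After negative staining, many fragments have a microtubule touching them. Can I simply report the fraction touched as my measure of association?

Best answer: A microtubule stuck to the film beside a fragment can look just like one bound to it. Formvar blocked only on ice can still hold microtubules at 37°C, so your fraction may be inflated.

Repeat with a second block at the assay temperature. After your cold blocks, rinse in cold tubulin buffer, then incubate for 15 minutes at 37°C on 10% normal goat serum with protease inhibitor cocktail at 1:100. Rinse briefly before adding tubulin. Warming may uncover sticky sites, which plain warm buffer would leave uncovered. That explanation is unproven, and the support is mostly qualitative, so test it yourself.

Count microtubules per random field on fragment-free grids given no block, the cold block, or both blocks. The first confirms polymerization, and the last should be almost empty. If it isn't, lengthen the warm block and retest.

Then compare your contact fraction with that of similarly sized, identically blocked latex beads. An excess supports association, although it cannot separate capture from nucleation.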